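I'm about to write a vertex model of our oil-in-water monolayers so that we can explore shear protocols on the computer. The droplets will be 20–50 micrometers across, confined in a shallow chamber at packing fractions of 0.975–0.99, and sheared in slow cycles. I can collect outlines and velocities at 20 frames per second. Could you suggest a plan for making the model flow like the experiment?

Build it with an adjustable neighbor-swap cutoff, ℓ = α√((1−φ)/ρ), where ℓ separates junction centers, φ is packing fraction and ρ is droplets per area. Hard-coding Princen's α ≈ 2, for touching junctions, gives the correct packing trend but incorrect yield elongations. Swaps appear to precede touching, though the case is thin, consisting of visual impressions and an indirect fit.

First, measure φ and ρ for each movie. Plot the share of quasistatic shear going into shape change against elongation along the shear, and take yield at 0.5. Check that this curve and your velocities recover the observed shapes.

Next, fit α to those yields. It should land near 4. Have the code enforce ℓ√ρ < 0.3, since failures start there. On paper, α = 4 then needs φ above about 0.995, so state that you extrapolate to your chamber's packings.

A better match may just compensate for other flaws in the model. Explore your protocols with the fitted α, and claim a physical threshold only if much faster movies reveal collapse starting before the junctions touch.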